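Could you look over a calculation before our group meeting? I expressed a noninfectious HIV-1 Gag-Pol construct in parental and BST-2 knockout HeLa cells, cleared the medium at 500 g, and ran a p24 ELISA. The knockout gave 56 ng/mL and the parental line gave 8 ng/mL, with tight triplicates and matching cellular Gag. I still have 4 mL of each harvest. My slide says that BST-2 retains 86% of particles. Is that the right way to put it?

Take the percentage off the slide. Your ELISA detects free p24 as well as p24 in particles, and tethering need not hold back the free protein. It could make up most of your parental signal, however good the triplicates and lysates look. A sevenfold difference in medium can correspond to something like 20–40-fold in particles. Labs have had mixed results on this, so test your leftover harvests.

1. Reserve an aliquot of each as the input. Spin equal volumes of the rest at 23,000 g for three hours, keeping both the pellet and the liquid above it. Ultracentrifugation through 20% sucrose is an alternative with less soluble carryover.

2. Assay the input, resuspended pellet and remaining liquid. Multiply concentrations by volumes, using the volume spun for the input. The two fractions should add up to the input. Watch the parental tube especially, because losing part of its tiny pellet would exaggerate restriction.

3. For each line, calculate f = pellet p24 / input p24.

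4. Report knockout pellet p24 over parental pellet p24, adjusted for cellular Gag. This is the number that matters most, and it equals 7 × f(knockout) / f(parental). If the fractions were 0.8 and 0.2, for example, it would be 28. If they prove similar, your sevenfold stands.

5. Immunoblot serial dilutions of the knockout pellet beside the parental pellet, and find the dilution at which the capsid bands match. Compare Gag processing too, since many kits detect uncleaved Gag poorly.

Bear in mind that pellet p24 reflects particle number only if both lines put a similar amount of Gag into each particle.

If the meeting comes first, write: "Supernatant p24 was sevenfold lower in parental cells. The particle effect is probably at least this large, and possibly several times larger." Don't multiply by an assumed correction factor.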